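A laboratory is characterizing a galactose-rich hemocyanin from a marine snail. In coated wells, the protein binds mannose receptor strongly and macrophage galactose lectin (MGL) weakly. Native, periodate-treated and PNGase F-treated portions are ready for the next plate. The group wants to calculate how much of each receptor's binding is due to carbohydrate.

Start with what generates the signal. Below saturation, binding roughly follows the number of sites that are both intact and accessible. For a given receptor, call the accessible sites A and the hidden sites H.

Periodate cleaves vicinal diols and spares residues without them, including 3-substituted galactose. If a fraction s of A survives, and a fraction u of H both survives and becomes exposed, then:

oxidized signal / native signal ≈ s + uH/A.

Subtracting the oxidized signal measures all sugar binding only if both terms vanish. For mannose receptor, A is large and terminal sugars are vulnerable, so expect a loss. For MGL, A is small despite abundant galactose, so expect a gain. PNGase F may leave MGL binding unchanged, since O-glycans and core α1-3-fucosylated N-glycans remain.

This exposure model is plausible but unproven. Titrate periodate against mock-treated protein, and probe surviving sugars with labeled lectins. Check any gain against other Fc-tagged receptors and an oxidized nonbinding glycoprotein. Reduce residual aldehydes and confirm inhibition by EDTA and GalNAc. Report each receptor's response to partial modification, without calculating a carbohydrate percentage.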